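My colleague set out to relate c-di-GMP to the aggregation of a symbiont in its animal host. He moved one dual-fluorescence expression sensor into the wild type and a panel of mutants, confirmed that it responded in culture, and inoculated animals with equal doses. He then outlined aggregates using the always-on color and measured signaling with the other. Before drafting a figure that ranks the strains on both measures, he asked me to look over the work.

The dosing is sound, but the ranking needs a reference that this design lacks. Every aggregate was formed by cells carrying the sensor, and mutants rich in c-di-GMP express it most heavily. Such a sensor can work in culture yet break up aggregates in the host. The strain that normally aggregates best could then fall in the ranking, and its signaling value would come from cells behaving abnormally. Reprocessing the images would repair neither number.

The essential addition is a second version of each strain, marked with constitutive GFP and nothing else. He should run both versions in different animals at the same dose and imaging time. Every reported area and count should come from the GFP set, with empty animals retained as zeros. Most animals belong in that set, since even a hundred or so per strain may leave size differences uncertain.

Next, he should set the two versions side by side for area, number and compactness, beginning with the mutant that has the strongest sensor signal. Each strain must pass for itself, however well the wild type agrees. Where versions conflict, a third label, such as constitutive mCherry, can reveal which construct is responsible.

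For strains that pass, he can keep his outlines and compute (responsive signal − background)/(constitutive signal − background). For strains that fail, the figure should say that the host level could not be determined reliably. Readings in culture and in the inoculation medium may accompany it as indirect support.

If he wants to attribute a phenotype to elevated c-di-GMP, he should test whether a heterologous phosphodiesterase rescues it while an empty vector does not.

His sensor may prove harmless. The concern rests on slim, qualitative evidence, and neither the cause nor the threshold is established. Should the whole panel pass in the host, he can return to one construct.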